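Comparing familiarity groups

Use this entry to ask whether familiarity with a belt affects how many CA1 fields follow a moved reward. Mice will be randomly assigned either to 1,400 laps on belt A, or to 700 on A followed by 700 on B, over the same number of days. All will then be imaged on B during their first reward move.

1. Confirm belt order. Comparing first with second belts can mislead, since in one tactile setup second belts favour reward following even after training. Labs differ, so such comparisons need a local check. Here, B comes second for everyone, with equal total laps and reward moves.
2. Calculate each mouse's reward-following fraction among retained fields, because mice are the independent units.
3. Compare the groups directly. Order, test cues and practice already match, so add no further group and report any difference as an effect of familiarity with B.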